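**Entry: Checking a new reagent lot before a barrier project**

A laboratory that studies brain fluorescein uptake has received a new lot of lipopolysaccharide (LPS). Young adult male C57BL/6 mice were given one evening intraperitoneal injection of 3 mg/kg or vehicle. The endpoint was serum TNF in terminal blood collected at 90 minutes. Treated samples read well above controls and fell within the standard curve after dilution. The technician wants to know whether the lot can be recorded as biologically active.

**Assessment:** One injection becomes a problem when mice must survive long enough to show measurable blood-brain barrier leak. For that purpose, 3 mg/kg may do too little and 5 mg/kg may kill. The alternative is 2 mg/kg intraperitoneally, an hour after lights-off on two consecutive days, with fluorescein measured 24 hours after the last dose.

Here, the endpoint is serum TNF at 90 minutes. TNF rises sharply after one exposure and peaks at roughly one to two hours, without any need for barrier leak. A prior dose could even blunt that response through endotoxin tolerance.

**Action:** Accept the single-injection design. Check blanks and replicate agreement, multiply each interpolated concentration by its dilution factor, and compare treated mice with vehicle controls as usual. If those checks pass, record the lot as active for acute cytokine induction.

**Scope:** When the permeability work starts, test survival and leak separately in a few animals. The two-dose schedule has limited backing, and barrier results are mixed across laboratories.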